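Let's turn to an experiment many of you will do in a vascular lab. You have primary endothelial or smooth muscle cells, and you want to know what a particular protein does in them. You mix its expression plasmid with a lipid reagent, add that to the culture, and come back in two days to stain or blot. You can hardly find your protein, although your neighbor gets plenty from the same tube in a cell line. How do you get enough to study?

Most people blame delivery and add more DNA. But getting in seems to be only part of the difficulty. To these cells, DNA in the cytosol is an alarm. It trips cGAS–STING, the kinases TBK1 and IKKε pass the message along, and the resulting interferon response probably silences much of your expression.

So quiet the alarm for one day. For endothelial cells, put 5 micromolar MRT67307, which inhibits both kinases, into their normal growth medium right before transfecting. Use very little plasmid: 2.5 micrograms per million cells. Take the complexes off at four hours, since an overnight soak can be lethal. Now underline this: **the drug goes back in with the fresh medium**. Remove it at twenty-four hours, and do your experiment at forty-eight. In human aortic cells, that buys roughly four to five times the protein.

Smooth muscle tolerates complexes overnight, and either MRT67307 or BX795 works at 2 to 5 micromolar. Don't combine them in endothelium, where that reduces expression.

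Finally, recovery after washout hasn't been shown directly. If you study inflammation, autophagy or metabolism, verify it or choose another method.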